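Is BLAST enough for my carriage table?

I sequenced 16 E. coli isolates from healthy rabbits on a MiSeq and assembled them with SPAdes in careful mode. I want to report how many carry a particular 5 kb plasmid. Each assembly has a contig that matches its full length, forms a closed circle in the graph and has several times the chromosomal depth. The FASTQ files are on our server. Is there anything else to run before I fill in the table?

Contigs like these arise when plasmid reads join into a circular path that survives the assembler's graph simplification. Sometimes SPAdes instead loses a whole plasmid from both graph and contigs despite adequate reads. That is why an isolate with no hit needs its reads mapped to the plasmid before anyone calls it negative.

You have no such isolate. Every assembly contains the complete plasmid at convincing depth, so assembly plainly did not lose it. Your search is enough. Report carriage in all 16, giving alignment identity and length for each.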